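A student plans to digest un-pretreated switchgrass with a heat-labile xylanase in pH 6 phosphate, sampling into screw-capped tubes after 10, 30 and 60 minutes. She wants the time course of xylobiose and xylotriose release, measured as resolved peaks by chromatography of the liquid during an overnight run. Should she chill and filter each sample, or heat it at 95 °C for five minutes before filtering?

The obvious fear is that heat will hydrolyse more xylan, but at pH 6 five minutes does so negligibly. A subtler issue is that a heated mixture is being taken to represent an unheated one, although its less tolerant components may have dropped out. Liquid from raw grass can indeed lose much of its arabinogalactan and rhamnogalacturonan-I antibody signal on heating, probably because protein-bound glycans precipitate.

That may well happen in these tubes, but it matters only if those polymers contribute to the measurement. Xylobiose and xylotriose are small, free sugars that stay dissolved, and each is read from its own peak.

She should use heat. Chilling would only slow the enzyme, which passes through the filter and could keep cutting soluble xylan in the instrument's queue. Each sample should go straight to 95 °C for five minutes, and then be cooled, filtered and injected.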